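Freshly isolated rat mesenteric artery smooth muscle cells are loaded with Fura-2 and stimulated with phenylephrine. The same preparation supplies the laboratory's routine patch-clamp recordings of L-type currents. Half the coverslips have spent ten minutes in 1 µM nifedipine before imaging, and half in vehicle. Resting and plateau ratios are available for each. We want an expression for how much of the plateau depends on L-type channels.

A plateau ratio P comprises the resting ratio B plus the agonist's contribution A, so A = P − B. If the blocker itself raised rest by D without lifting the plateau, subtraction would give A − D, imitating inhibition. Nifedipine can cause such a rise in some non-excitable cells, including lung fibroblasts.

These myocytes, however, are excitable and have established L-type currents, so ordinary subtraction is appropriate. Calculate A for each coverslip and average within each same-day group. The fraction of the ratio response that depends on L-type channels is then approximately 1 − A(nifedipine)/A(vehicle).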